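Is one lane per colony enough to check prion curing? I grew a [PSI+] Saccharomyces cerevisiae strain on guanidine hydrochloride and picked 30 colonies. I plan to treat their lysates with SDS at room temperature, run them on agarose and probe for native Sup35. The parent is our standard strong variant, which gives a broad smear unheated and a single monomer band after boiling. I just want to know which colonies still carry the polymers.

**Best answer:** Most people would run one unheated lane per colony and look for the smear, and that is the right choice here.

Extra boiled lanes matter when you are screening an uncharacterized domain or a new construct. Its amyloid might partly survive boiling or enter the gel only after heating, so you would accept a smear under either treatment. You, however, are following the same protein from a parent whose polymers already migrate unheated and dissolve when boiled. Boiling all 30 samples would simply remove the signal you want.

Go ahead with a gentle clearing spin and about 7 minutes at room temperature in sample buffer with 1% SDS. Separate the samples on 1.8% agarose containing 0.1% SDS, with the parent and a [psi-] strain on each gel.

Colonies with a smear retain Sup35 polymers. Those with a clear monomer band and no smear can be scored as cured. An empty lane tells you nothing, so check its loading and transfer and run it again.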